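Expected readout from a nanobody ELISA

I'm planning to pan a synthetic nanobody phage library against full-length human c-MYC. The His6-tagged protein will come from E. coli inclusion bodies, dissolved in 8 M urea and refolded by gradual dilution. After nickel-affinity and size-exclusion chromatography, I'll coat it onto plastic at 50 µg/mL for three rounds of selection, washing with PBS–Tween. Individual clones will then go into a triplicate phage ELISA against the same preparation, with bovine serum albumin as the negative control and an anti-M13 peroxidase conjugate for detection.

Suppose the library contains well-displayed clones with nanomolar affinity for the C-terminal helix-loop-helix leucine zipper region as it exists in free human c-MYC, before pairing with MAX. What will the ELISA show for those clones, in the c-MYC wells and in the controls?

The question I need to settle is whether the protein on the plate presents the same epitope as free human c-MYC. Recovery from inclusion bodies in urea would worry me for a protein with an elaborate fold. However, c-MYC is largely intrinsically disordered, and without MAX its helix-loop-helix leucine zipper region has only partial, fluctuating helical structure. It needs no disulfides or glycans to reach that state, and should regain it once the urea is removed. These clones recognize the free form, so the absence of MAX suits them. Some aggregation is possible, but size exclusion should remove the worst of it, and c-MYC homodimerizes poorly.

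Next I consider adsorption. Plastic could bury the zipper or restrict its movement on some molecules. To abolish the signal, though, it would have to hide the epitope on nearly all of them. A coat at 50 µg/mL should saturate the surface with a long, flexible protein in many orientations. Nanomolar binders need only a modest accessible fraction, particularly as each retained phage carries many coat proteins for the anti-M13 conjugate to recognize.

Using the same preparation for panning and screening could also reward clones against the His6 tag or a bacterial contaminant, and BSA would not expose them. That matters when identifying unknown hits, but it does not remove the signal from the true binders specified here.

I therefore expect these clones to give strong, reproducible signal in the c-MYC wells, many times that of the controls, with BSA wells near background. The ELISA would identify them as binders, although it would not by itself establish their affinity or epitope. An isolated C-terminal fragment and an unrelated His6 protein would help distinguish them from other positive clones.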